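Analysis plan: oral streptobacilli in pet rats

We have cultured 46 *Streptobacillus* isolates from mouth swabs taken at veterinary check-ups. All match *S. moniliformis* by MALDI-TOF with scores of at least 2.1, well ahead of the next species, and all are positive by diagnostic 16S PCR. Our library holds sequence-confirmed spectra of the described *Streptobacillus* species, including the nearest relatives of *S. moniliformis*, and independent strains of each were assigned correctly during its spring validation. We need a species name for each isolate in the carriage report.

Report the isolates as *S. moniliformis*, using the usual score threshold of 2.0.

That threshold becomes unsafe when a library lacks close relatives. A sister species shares many protein peaks with the familiar one and, having no entry of its own, can take its name with a high score. Shared primer sites can make the PCR agree. Such results would establish only the genus. Our library contains the nearest relatives and has been shown to separate them, so that reason for doubt does not apply.

The analysis will proceed as follows.

1. Confirm that the calibration and controls passed for each run.
2. Record each isolate's best match, score and next-best species.
3. Enter the species name, with the PCR as supporting evidence.
4. Cite the library version and validation date in the report.

No additional gene or genome sequencing is planned. Because experience with these identifications is mixed across laboratories, the analyst should check at sign-off that the cited validation is our own and covers the version used.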